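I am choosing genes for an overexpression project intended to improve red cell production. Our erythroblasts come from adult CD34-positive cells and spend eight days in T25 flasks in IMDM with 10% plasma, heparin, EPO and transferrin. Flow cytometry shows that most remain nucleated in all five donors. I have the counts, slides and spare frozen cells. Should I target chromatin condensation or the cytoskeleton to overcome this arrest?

Your data do not yet justify either target, because the apparent arrest may come from the medium. All five donors were tested in IMDM, whose salts and nutrients are unlike those in blood. Adding plasma does not remove that handicap. Simply moving to human plasma-like medium (HPLM) can bring about twice the enucleation by day 8, along with higher cell counts.

Before ordering constructs, thaw at least three donors and plate each in both bases at the same density. Give every flask 500 µg/mL holo-transferrin, 3 U/mL EPO and 2% human serum. With serum you can drop the heparin, and insulin is unnecessary. Renew the medium on days 3 and 6.

On day 8, multiply the viable count, excluding expelled nuclei, by the CD235a-positive, DRAQ5-negative fraction, then divide by the input. Check the morphology on cytospins.

If HPLM relieves the arrest, choose genes against whatever shortfall remains there. If it does not, a cellular explanation becomes more plausible. The evidence for HPLM is early and its responsible ingredients are unknown, so a rescue would not single out either pathway.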